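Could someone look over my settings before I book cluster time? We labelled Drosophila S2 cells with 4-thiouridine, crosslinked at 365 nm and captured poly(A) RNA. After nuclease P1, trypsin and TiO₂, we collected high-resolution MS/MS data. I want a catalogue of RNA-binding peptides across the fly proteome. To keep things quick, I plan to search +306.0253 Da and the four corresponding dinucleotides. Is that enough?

Add +385.9916 Da (C9H12N2O11P2), even if you have to drop something else. That is your +306.0253 Da adduct with another HPO₃. Your list makes sense for an enzyme that leaves 5′-monophosphates, yet this doubly phosphorylated mononucleotide can be the top species in a preparation like yours. Your dinucleotide entries won't match it, so the job would finish normally with those peptides missing.

Try a few files first, keeping both mononucleotides. Make the adducts cleavable, leave the residue unrestricted and allow two or more missed cleavages. Then count matches per adduct at 1% FDR. The evidence for dominance comes only from yeast, so let those counts tell you what happens in flies.

Don't add protein phosphorylation to that search, but do remember that a phosphopeptide plus 306.0253 has an identical mass. Look for several ions showing that Ser, Thr and Tyr lack phosphate. Also give a matched sample lambda phosphatase, which works well on proteins and poorly on nucleotides. If a separate search shows phosphopeptides collapsing while your +385.9916 hits hold up, that supports a nucleotide diphosphate.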